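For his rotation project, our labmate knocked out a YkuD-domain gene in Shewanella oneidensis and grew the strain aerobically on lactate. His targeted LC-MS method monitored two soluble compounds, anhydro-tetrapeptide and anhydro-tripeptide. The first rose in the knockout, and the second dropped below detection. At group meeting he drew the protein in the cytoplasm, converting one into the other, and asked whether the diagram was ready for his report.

The arrow needs a question mark, and the missing tripeptide is the clue. Cells lacking only the recycling carboxypeptidase can still obtain anhydro-tripeptide by breaking down their own wall. Its disappearance raises the possibility that the wall no longer contains those stems, as happens when periplasmic L,D-transpeptidation is lost. His two peaks could therefore change with the cytoplasmic reaction fully intact.

He should compare muramidase-digested walls from knockout and wild type, looking for missing tripeptides, 3-3 cross-links and glycine-exchanged stems. Those losses would favor a transpeptidase.

He should also reinject his extracts with UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide added to the method. His diagram predicts plenty of the first and less of the second, because Mpl would reuse stems that escaped trimming.

Finally, he should compare an ampG knockout with the double knockout, including their supernatants. With import closed, his diagram predicts matching anhydro-tetrapeptide levels.

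Support for these patterns comes from a different organism, and paralogs could mask a wall change, so localization and a purified-enzyme assay should back whichever arrow he finally draws.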